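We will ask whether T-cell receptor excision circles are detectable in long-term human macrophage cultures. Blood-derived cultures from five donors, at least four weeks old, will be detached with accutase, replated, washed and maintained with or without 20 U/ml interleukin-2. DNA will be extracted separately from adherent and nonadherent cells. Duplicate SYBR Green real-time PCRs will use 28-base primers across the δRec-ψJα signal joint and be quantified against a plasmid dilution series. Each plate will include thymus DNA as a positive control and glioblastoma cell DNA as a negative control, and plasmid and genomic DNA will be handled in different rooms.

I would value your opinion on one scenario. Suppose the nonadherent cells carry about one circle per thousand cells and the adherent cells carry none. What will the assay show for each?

The obvious expectation is a positive nonadherent fraction and a negative adherent one. Scarcity of template could undo this, because a reaction containing only a few hundred genomes would usually miss the circle. However, 100 ng of DNA represents roughly 15,000 cells, giving about 15 circles per reaction, which real-time PCR can detect reliably. The unrearranged locus cannot give the signal-joint product, and melting curves will distinguish primer dimers.

At that ordinary input, the expectation holds. Nonadherent DNA should amplify late, roughly in the low to middle thirties of cycles, with some scatter between duplicates and a melting peak matching thymus. Adherent DNA should give no specific product, like the glioblastoma control.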